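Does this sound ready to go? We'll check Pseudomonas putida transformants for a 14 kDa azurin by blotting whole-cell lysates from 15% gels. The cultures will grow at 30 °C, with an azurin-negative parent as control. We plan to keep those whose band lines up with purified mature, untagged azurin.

You're asking a protein amid cell debris to match one in plain buffer. The medium that carries a sample into a gel can affect how far it gets, so a mismatch needn't mean a different protein. If your lysates drag on azurin, you'd throw out successful transformants for running high.

This happens with CfaB, a similarly small protein that E. coli lysate slows relative to its purified form. Your protein, host and gel are different, so treat it as a possibility to check.

On the first blot, add a lane of purified azurin mixed into parent lysate before sample buffer. Use equally grown cells, equal cell equivalents and a signal comparable to the transformants'. Comparing it with pure azurin next door will reveal any shift. Either way, make the spiked lane your reference, and keep transformants that match it, provided the unspiked parent lacks that band.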